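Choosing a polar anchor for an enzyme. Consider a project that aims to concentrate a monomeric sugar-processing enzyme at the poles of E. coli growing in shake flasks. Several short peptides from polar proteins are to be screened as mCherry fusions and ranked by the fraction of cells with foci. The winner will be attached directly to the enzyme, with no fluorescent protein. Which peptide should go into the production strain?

Most people would take the top-ranked peptide and swap mCherry for the enzyme. That swap may remove something the peptide needs. In liquid cultures of E. coli, the peptide TlsN localizes with mCherry yet gives almost no foci with monomeric superfolder GFP (sfGFP). Mutating the peptide does not expose this dependence, because it tests only necessity. How widely other peptides share the behavior is unsettled, so begin by retesting each candidate.

Fuse it to monomeric sfGFP with arginine at position 206, the most relevant stand-in for a monomeric cargo. In parallel, make separate R206A and N149Y fusions, which dimerize and each restore TlsN foci. Hold linker, vector and induction constant, and score cells under conditions where the full-length parent localizes. Verify that the fusions are intact and comparably abundant and that unfused tags are diffuse.

A candidate that works only with the two dimerizing tags is sufficient when dimerized, and is a poor bet for this enzyme. Choose one that localizes with the monomer, then measure the finished enzyme fusion's position and activity.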